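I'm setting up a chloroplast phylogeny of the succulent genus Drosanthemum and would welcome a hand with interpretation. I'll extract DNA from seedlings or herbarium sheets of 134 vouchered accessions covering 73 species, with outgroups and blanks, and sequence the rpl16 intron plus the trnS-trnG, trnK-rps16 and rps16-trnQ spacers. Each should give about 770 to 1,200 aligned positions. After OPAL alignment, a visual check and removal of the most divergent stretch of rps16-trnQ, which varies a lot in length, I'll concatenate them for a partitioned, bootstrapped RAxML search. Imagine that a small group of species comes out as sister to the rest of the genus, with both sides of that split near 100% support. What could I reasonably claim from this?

The signal begins in the plastid genome, which is usually inherited maternally as one unit. Nuclear history is left behind at this step, so hybridisation or incomplete lineage sorting could make the species tree differ. That limits the claim without undermining the plastid tree.

Extraction and amplification may lose regions from degraded herbarium material, but this mainly reduces resolution. Blanks and vouchers guard against stray DNA and misidentification.

Alignment could turn length variation into false substitutions, and concatenation could hide that conflict. However, the worst stretch is removed, and the four linked regions should share one history. Overturning near-complete support would require many consistently misleading sites, so dependence on partitioning or the remaining spacer is unlikely. A run without rps16-trnQ would check this cheaply. Finally, the outgroups place the root, and support for both clades makes that placement credible unless the outgroups are very distant.

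It is reasonable to claim that, among the sampled species, the small group forms a strongly supported plastid lineage sister to the remaining Drosanthemum. This does not make it ancestral or older than its sister. Extending the claim to species relationships, or naming a subgenus, would benefit from nuclear or morphological agreement.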